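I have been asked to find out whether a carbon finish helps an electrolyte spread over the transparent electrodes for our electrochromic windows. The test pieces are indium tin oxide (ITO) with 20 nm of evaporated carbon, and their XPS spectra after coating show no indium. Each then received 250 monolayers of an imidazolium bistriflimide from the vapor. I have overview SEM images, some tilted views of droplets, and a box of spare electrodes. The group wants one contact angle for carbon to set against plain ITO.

I should confirm that the carbon is still there after dosing, and quote angles only at a dose it survives. An ionic liquid can displace or lift a thin evaporated coating, and my spectra predate the liquid. This much carbon on ITO can be open by roughly 200 monolayers, or half that with a short-chain triflate, so 250 is suspect. Fitting these droplets would probably make carbon look too much like ITO and understate its wettability. I cannot correct for that, because the size of the bias is unknown, and more replicates would repeat it.

First I will dose spares at 25, 50, 100, 150, and 200 monolayers, with plain ITO alongside, and save an undosed piece of each surface. A monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7–0.8 nm, from the molar mass, Avogadro's constant, and density.

The decisive job is SEM between droplets and inside pinholes at 20,000–100,000×. I am looking for ITO grains, carbon that has pulled back, and tiny droplets among large ones. Wherever I have doubts, I will check by AFM for steps near 20 nm. Returning indium in XPS would support damage, but no indium would prove little, since liquid can hide it.

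I will discard damaged areas and coating edges, where liquid can creep underneath. My control must be a separate piece, because droplets on bare ITO beside carbon can be enlarged.

Then I can compare both surfaces at one dose below the first damage, probably 50–100 monolayers if the images agree. I will compare roughness and read the entire series too, since droplets that follow a continuous film may rest on a wetting layer.

The evidence for this failure is mostly qualitative imaging, so I need my own limit. If the existing pieces are damaged, their values get labeled as apparent angles on an altered surface, and any adhesion calculation waits.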